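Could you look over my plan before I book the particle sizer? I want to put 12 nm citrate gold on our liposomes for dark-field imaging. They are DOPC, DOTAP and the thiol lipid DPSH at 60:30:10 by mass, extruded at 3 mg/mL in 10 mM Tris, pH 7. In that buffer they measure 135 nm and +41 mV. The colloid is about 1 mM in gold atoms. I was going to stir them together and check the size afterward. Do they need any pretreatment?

You can mix them as they are. Pretreatment matters when DPSH's phosphate leaves a membrane negative, which keeps citrate gold from reaching the thiols in dilute buffer. Your vesicles contain DOTAP and read +41 mV in the working medium, so they will attract the particles.

1. Pipette 100 µL of liposomes into 220 µL of colloid while stirring, and continue for two hours at room temperature.
2. Prepare a few neighboring ratios and choose the most heavily loaded one that stays dispersed.
3. Size the product alongside each starting material. Expect the Z-average to grow by something like two particle diameters, with polydispersity no higher than about 0.2 and no peak from loose gold or clumps.
4. Check for a lower zeta potential and, after removing the liposome background from the absorbance spectrum, a small red shift of the plasmon band.

Together, those signs support attachment, though they do not show full coverage. If you later want to describe the linkage as covalent, compare with thiol-free vesicles first, since DOTAP also retains gold.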